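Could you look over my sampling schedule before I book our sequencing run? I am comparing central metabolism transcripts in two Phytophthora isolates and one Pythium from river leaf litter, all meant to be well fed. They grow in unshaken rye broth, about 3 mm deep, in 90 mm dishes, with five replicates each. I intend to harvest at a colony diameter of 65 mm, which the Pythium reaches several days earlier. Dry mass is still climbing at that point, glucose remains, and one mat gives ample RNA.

I would harvest earlier and accept each culture on the basis of its remaining free amino acids. Your target gives (65/90)², or about 52% coverage, and half the amino acids can be used by 20%. Dry mass keeps climbing after they run out, and glucose can outlast them, so both checks could miss the shortage. These genera respond differently to depletion, which could invent or conceal the differences you want.

1. Prepare a single broth batch, keep the depth at 3 mm, and freeze some uninoculated broth.
2. For each isolate, collect broth from pilot dishes at diameters of about 28, 40, 57, 70 and 80 mm. These span roughly 10–80% coverage. Check the Pythium several times daily.
3. Remove hyphae by filtration and protein by precipitation. Quantify free amino acids and ammonium on an amino acid analyzer, or use ninhydrin with glycine standards, accepting that ammonium adds to that signal. Calculate fraction remaining = spent concentration / uninoculated concentration.
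4. Choose a diameter for each isolate that leaves about half or more, with 40 mm as your first guess. Grow extra dishes so that you can pool mats for RNA.
5. Freeze each mat and its broth separately at harvest, and assay all the broths. Plugs differ in vigor, so the pilot only predicts the timing.
6. Set your acceptance window now, and apply it before pooling or sequencing. I suggest 40–70% remaining, although that range has not been validated.
7. Verify that residual concentrations match across isolates, and publish them with the expression data. Treat strong nitrate reductase expression as a further warning in the Phytophthora isolates only.

This does not guarantee that starvation responses are absent, because their starting point is uncertain. You can check by comparing a few key transcripts in younger mats. Repeat the calibration if you change the medium, depth or species.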